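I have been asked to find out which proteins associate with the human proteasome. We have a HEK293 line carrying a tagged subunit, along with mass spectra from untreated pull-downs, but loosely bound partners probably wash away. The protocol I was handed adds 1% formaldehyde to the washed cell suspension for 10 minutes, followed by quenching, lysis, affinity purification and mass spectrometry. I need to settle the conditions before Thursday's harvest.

My first question is what the formaldehyde will meet when I add it. With purified protein in solution, 1% can produce aggregates and disrupt ordered assemblies within 10 minutes. If I were treating isolated proteasomes, I would use an NHS ester such as BS³, starting near 1 mM, and check their shape against an untreated sample.

Here, though, lysis comes after the quench. The proteasomes are inside intact cells for the whole reaction, and purification begins only once the reagent is spent. Cells tolerate this dose, probably because crowding restrains their proteins, and the limits for purified samples do not apply. Cutting the formaldehyde tenfold could cost me the weak partners I am trying to catch.

I will therefore follow the protocol as written. I will suspend the cells in PBS, fix at 1% for 10 minutes, quench, wash and lyse. The untagged parental line will go through the same steps as my usual control for nonspecific binding, and I will rank partners by their enrichment over it across replicates.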